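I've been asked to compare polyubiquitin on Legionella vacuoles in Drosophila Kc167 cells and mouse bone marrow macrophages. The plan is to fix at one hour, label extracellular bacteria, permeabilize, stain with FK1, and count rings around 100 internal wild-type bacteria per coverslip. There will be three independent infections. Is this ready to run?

Fly cells might take up fewer bacteria, but I'm scoring only internalized ones, so that won't dilute the percentage. What bothers me is that I'll be judging an object against its surroundings, and changing the surroundings between groups. When a probe labels both, the same signal can be obvious in one setting and invisible in another.

FK1 binds cytosolic polyubiquitin too. The macrophages have little such staining, but if the fly cells have a lot, I'll miss their rings and conclude that insects recruit poorly. That's only a suspicion. Masking in Kc167 is unconfirmed, and labs disagree about it in human U937 cells, which, like the macrophages, can usually be scored intact at roughly 55–80% positive.

So I'll keep the intact cells, but first run wild type beside translocation-defective dotA in each host, imaging everything at identical, unsaturated settings. If the strains separate clearly, the plan goes ahead. If bright cytosol obscures the wild type, I'll gently break both cell types in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide, pellet the nuclei, and spin the supernatant onto coated coverslips for fixing and staining. Macrophage scores should survive that handling, and dotA should stay negative.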